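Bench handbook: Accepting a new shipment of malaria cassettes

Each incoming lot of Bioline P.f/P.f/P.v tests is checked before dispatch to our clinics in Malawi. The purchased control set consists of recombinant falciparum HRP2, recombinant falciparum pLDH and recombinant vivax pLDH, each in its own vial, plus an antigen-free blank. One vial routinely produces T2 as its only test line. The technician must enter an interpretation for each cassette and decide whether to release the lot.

Record the T2-only result as "falciparum pLDH detected", and pass it if it came from that antigen's vial. In patient blood, this pattern would be coded as malaria of unresolved species, because it appears to be the usual result for P. malariae and P. ovale. These vials contain defined antigens from neither species, so the labelled reading applies.

1. Prepare the controls as their supplier directs, because concentration affects detection.
2. Run each on a separate cassette and read it within the stated time, since late readings are unreliable.
3. Repeat any test without a control line, because it is invalid.
4. Record every line, so that stray reactions are visible. Expect T1 for HRP2, T2 for falciparum pLDH, T3 for vivax pLDH and no test line for the blank.
5. Release the lot if everything matches. Otherwise, hold it and retest with fresh controls to distinguish a bad vial from bad cassettes.

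Passing says nothing about malariae or ovale. Experience with those species varies among laboratories, so check patient patterns against PCR separately.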